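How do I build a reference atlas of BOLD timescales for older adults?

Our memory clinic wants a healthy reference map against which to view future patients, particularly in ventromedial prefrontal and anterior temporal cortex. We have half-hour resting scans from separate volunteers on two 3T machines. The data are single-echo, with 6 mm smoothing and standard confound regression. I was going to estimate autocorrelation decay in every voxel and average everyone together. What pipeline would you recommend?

Keep the machines separate for now, because you need one to check the other. Both regions suffer susceptibility dropout. In smoothed ventromedial prefrontal data, poor signal can lengthen autocorrelation despite confound regression, so a simple average could partly be an atlas of slow noise. Evidence varies between labs, and you should test the temporal lobe separately before assuming it behaves alike.

1. Make a temporal signal-to-noise ratio (tSNR) map by dividing each voxel's temporal mean by its standard deviation. Save the mean before denoising removes it.
2. Calculate autocorrelations to about 100 seconds, going further if they have not leveled off. Use the median across voxels for regional summaries.
3. Fit A(t) = a·exp(−bt) + c. The curve reaches 0.1 at t = ln[a/(0.1 − c)]/b. Flag cases with c ≥ 0.1, since they never get there, and try other thresholds.
4. Plot decay time against tSNR. If the problem is present, the slope will be negative, and it can involve something like half the spatial variance. Regress out tSNR within each machine's dataset and keep the residuals.
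5. Correlate the two residual maps. This and the previous step matter most, because they show whether anything reproducible remains beyond tSNR. They cannot establish a neural source, as artifacts that follow anatomy may appear on both machines.
6. Compare each region with primary visual cortex in the same volunteers, and see whether the ordering holds in voxels matched on tSNR.
7. Rerun with different smoothing and high-pass settings. Stronger filtering may weaken the relationship, but also discards slow neural signal. Multi-echo denoising might weaken it in future scans, and unsmoothed, high-resolution data could reverse it.

Avoid publishing a universal normal range in seconds, since values can shift about twofold between acquisitions. The same caution applies if you measure how long multivoxel patterns persist.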